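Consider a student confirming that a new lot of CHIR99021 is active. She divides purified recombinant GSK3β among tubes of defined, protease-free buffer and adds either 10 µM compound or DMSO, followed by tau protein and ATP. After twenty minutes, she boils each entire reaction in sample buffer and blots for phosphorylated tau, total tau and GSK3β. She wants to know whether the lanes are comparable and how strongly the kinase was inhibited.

The usual approach is to require equal total GSK3β across lanes, and its flaw is that treatment sometimes changes that amount. In living cells, such as SH-SY5Y exposed to 10 µM for 24 hours, CHIR99021 can lower GSK3β protein. Demanding equality then rejects valid samples, and the phospho-Ser9/total ratio can rise without additional phosphorylated protein.

This student, however, is using purified enzyme in a defined buffer. Nothing in her tubes makes or degrades protein, and she collects the whole reaction. The amount of GSK3β is set by her pipette, so the usual requirement is correct.

She should confirm that GSK3β and total tau each match across lanes, within the variation of replicate reactions. A weak GSK3β band points to a dispensing, loading or transfer error and justifies a repeat. She then divides phosphorylated tau by total tau and calculates percent inhibition as 100 × (1 − treated ratio/vehicle ratio). Provided that both the reaction and the detection are in their linear ranges, this answers her question.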